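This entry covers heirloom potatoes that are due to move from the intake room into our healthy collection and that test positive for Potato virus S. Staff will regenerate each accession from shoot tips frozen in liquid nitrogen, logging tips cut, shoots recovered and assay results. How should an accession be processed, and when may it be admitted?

1. Pretreat shoots with 100 mg/L ribavirin for four weeks. This matters most, because freezing alone after ordinary or shortened PVS2 exposure leaves virus S, whereas the combination cleans most regenerants. Where antivirals are barred, use two weeks of 16-hour days at 40°C and nights at 28°C.
2. Cut plenty of 1 mm apical tips, because most will not regrow. Condition them in 0.3 M sucrose for 24 hours, then 0.7 M for 16 hours.
3. Protect them with PVS2 for 60 minutes at 22°C, then freeze on foil for an hour. If pretreatment is impossible, compare this with 135 minutes in large batches. That exposure loses at least 95% and, on thin evidence, occasionally gives a clean plant.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, allowing 20 minutes at room temperature to wash out PVS2. Hold overnight on 0.6 M sucrose, then use recovery medium, with a week in darkness.
5. Count organized shoots and test them, because growth does not show clearance. Admit only plants negative by RT-qPCR at three months and after three further greenhouse months.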